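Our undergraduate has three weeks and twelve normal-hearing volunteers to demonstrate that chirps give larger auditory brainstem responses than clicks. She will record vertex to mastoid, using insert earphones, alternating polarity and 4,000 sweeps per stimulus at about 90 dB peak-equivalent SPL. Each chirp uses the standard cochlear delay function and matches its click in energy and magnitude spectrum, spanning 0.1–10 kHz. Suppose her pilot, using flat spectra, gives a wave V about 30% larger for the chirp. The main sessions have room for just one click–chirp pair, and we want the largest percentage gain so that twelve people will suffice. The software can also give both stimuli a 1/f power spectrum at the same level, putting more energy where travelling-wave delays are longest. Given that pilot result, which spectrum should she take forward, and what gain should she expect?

The appeal of 1/f is that a click wastes much of its low-frequency response, because apical regions respond late and out of step. Give those regions more energy and the chirp has more to bring into line. At low levels, where each frequency excites mainly its own place, I would find that persuasive.

But low-frequency energy has a second effect as it gets stronger: it spreads excitation towards the base. A chirp presents those frequencies first, so they can drive basal fibres several milliseconds early, smearing their response and leaving them adapted when the high frequencies arrive. The click has no such long lead-in. Cochlear delays also shorten with level, so a standard chirp can overcompensate.

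Where does your case fall? For a typical click, 90 dB peak-equivalent SPL is about 55 to 60 dB above normal threshold, around where chirp benefit starts to decline. The flat spectrum puts only about 4% of its energy below 500 Hz, whereas 1/f puts about 35% there, a rise of roughly 9 dB in the earliest part of the chirp. Your pilot therefore shows that the chirp works with a weak low-frequency lead, and does not show that it tolerates a much stronger one. The 1/f click might shrink and flatter the percentage, but smaller responses are also noisier, which would not help with twelve people.

I see little else to worry about. Matched energy and spectrum make the comparison fair, inserts and alternating polarity control artefact, and 4,000 sweeps is normally adequate at this level.

I would take the flat spectrum forward and expect a gain of roughly 20 to 30%, allowing for a small pilot being optimistic. I am moderately confident in that choice, since 1/f is untested here but carries a real risk of shrinking or even reversing the advantage.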